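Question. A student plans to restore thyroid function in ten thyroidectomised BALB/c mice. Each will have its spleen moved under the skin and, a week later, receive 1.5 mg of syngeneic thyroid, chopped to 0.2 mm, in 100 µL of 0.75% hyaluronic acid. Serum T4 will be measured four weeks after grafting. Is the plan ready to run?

Model answer. The plan divides a structured material very finely. Every cut injures a layer beneath it, so as pieces shrink, that layer takes up more of each one. Small pieces gain oxygen, but this is worth less where blood supply returns quickly.

The spleen reperfuses grafts in about two days, and injury to follicles and capillaries is probably the larger threat. Fragments of 0.2 mm can disappear within four weeks, so T4 could stay low despite an adequate mass of tissue.

The student should use the largest pieces that can be injected safely. Trim to 0.7 mm and deliver the same 1.5 mg through a 20G needle, whose 0.6 mm bore passes them because they deform. Since results between labs are mixed, first compare both sizes at equal mass in a few mice, counting follicles at four weeks.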